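A tether of eight amino acids can silence a DNA-binding assay. Yeast researchers locate a bound protein by attaching a nuclease that cuts nearby, but short tethers can abolish cutting, probably because the nuclease cannot reach. Any signal needing an additional step can miss what is really present.

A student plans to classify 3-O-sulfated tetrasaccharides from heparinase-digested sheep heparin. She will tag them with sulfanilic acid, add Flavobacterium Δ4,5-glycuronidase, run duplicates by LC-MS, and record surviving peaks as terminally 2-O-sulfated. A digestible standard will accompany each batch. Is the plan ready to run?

Her signal is also a cut with conditions attached.

| | DNA mapping | Heparin |
|---|---|---|
| Sought | Binding | Free 2-OH |
| Probable extra need | Reach | Suitable neighbouring sugar |
| False verdict | Unbound | 2-O-sulfated |

She risks overcounting sulfation, and with no tether to lengthen, she needs another test.

Bovine tetrasaccharides of this class often resist despite a free 2-OH, so resistance cannot establish sulfation. Suspect this in sheep, and check with Δ4,5 2-O-sulfatase, using 20 milliunits at pH 7.0 for 24 hours at room temperature. Peaks bearing the sulfate should lose 79.96 Da and change retention. Untagged, their maximum near 232 nm should lie about 2 nm below that of a 2-OH standard. She should require both results before assigning a sulfate.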